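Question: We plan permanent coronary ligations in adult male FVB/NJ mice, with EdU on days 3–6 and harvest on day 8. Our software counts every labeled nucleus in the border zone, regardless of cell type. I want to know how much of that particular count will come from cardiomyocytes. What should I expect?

Best answer: Your schedule samples an unfolding response once, early on, which shortchanges any cells that are slow to begin. That becomes an error when the sample is taken to show what they can eventually do. Cardiomyocytes in this model are such latecomers: they peak around days 12–15, and first-week EdU understates that peak roughly tenfold or more.

You, though, are asking only which cells contribute to the count from days 3–6. DNA synthesis that would have happened the following week cannot add a nucleus to it. Even peak labeling reaches only about 0.5% of border cardiomyocyte nuclei, or 2% within the infarct. Keep your schedule, and expect under 0.1% of border cardiomyocyte nuclei to label, a tiny contribution beside the proliferating interstitial cells.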